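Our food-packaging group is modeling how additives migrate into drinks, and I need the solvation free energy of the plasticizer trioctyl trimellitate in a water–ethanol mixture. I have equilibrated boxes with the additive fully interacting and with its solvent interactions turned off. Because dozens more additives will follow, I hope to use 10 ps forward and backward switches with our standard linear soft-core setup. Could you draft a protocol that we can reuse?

What stands out is that a very large molecule must appear in a dense liquid within 10 ps. Linear coupling tends to leave solvent inside it until late, when expulsion costs irreversible work. I would use enveloping distribution sampling, configured to push harder whenever the solvent falls behind.

1. Leave soft-core Lennard-Jones and electrostatic interactions on. Call the noninteracting state A and the interacting state B.

2. In each box, collect the mean μ and standard deviation σ of ΔU = U_B − U_A, defined exactly as in the switches. Make sure singular overlaps do not dominate these statistics.

3. Build the offset E(λ) = (1−λ)μ_A + λμ_B.

4. Calculate s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), beginning at α = −10. This step and the previous one are the heart of the protocol. Negative s draws ΔU toward the traveling offset, so solvent that stays behind meets stronger repulsion and leaves earlier.

5. Drive λ linearly in both directions under U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E(λ))/kT)]. At each increment, update both λ and E, and add the change in U at fixed coordinates to the work.

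6. Try several α values alongside a linear control, comparing the dissipation (⟨W_forward⟩ + ⟨W_backward⟩)/2. An α near zero reproduces linear coupling, while a very negative one squeezes the intermediate distributions too tightly.

7. Plot ΔU and the nearest solute–solvent distances against λ. The two directions should lie closer together than in the control. Extend the switches if forward and negated backward work values scarcely overlap.

8. Apply the Bennett acceptance ratio, then add E(1) to the A-to-B value, since the path finishes at U_B − E(1).

Recalculate the parameters for every additive, and expect little benefit for small ones. The molecular evidence covers hydration with one force field, so let your linear control decide whether the advantage carries over to water–ethanol.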